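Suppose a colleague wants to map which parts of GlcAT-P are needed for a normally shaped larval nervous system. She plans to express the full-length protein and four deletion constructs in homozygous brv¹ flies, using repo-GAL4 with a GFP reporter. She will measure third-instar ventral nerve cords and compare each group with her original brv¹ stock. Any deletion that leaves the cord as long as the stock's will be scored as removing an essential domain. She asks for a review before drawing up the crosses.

This scoring could label a dispensable domain essential. One repo-GAL4 chromosome lengthens the already elongated brv¹ cord by nearly half, and the original stock lacks that chromosome. A construct could therefore shorten the cord substantially and still only draw level with the stock.

She needs brv¹ homozygotes carrying one copy of the same driver chromosome and the same reporter, with no rescue construct. Call their mean length D. For each construct, she should subtract its group's mean, R, and report D − R with a confidence interval. She should measure only non-Tubby larvae, since Tb¹ reduces the elongation, and include mutants with each construct alone to detect leaky expression.

The whole map depends on the full-length control. Driving GlcAT-P with repo-GAL4 does not restore a normal cord, and whether it helps partly is unknown. She should therefore test the full-length protein against D first. If it clearly shortens the cord, she can ask which deletions lose that activity. Otherwise, she should try another driver, with its own matched mutant baseline, before assigning any domains.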